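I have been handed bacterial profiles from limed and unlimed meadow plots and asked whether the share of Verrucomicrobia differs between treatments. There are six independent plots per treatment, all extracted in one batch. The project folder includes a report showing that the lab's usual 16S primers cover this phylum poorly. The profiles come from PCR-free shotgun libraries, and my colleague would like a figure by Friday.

Does that report matter here? It would if templates had competed in a 16S PCR, where a poorly covered phylum can come out either too low or too high, depending on how it amplifies relative to its neighbors. Then I would want group-specific qPCR on the same DNA to check both possibilities.

But these libraries are PCR-free shotgun preparations. Those primers never touched them, so their coverage is irrelevant. I will do the routine quality and classification checks, compare Verrucomicrobia shares with plots as replicates, and draw the difference with its confidence interval.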